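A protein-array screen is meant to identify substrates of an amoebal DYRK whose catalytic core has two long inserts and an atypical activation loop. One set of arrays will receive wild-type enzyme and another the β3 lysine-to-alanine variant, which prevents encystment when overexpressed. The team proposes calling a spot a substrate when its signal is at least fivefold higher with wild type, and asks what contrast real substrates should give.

A spot's signal is background B plus phosphorylation P. A control retaining activity fraction f gives B + fP under linear conditions. After background subtraction, the contrast is P/(fP) = 1/f.

Fivefold therefore requires f ≤ 0.2. In a divergent DYRK, even a dominant-negative lysine mutant can have f near one half, so real substrates would give twofold and be rejected.

How often this happens is unknown. First assay equal amounts of lysine, activation-loop and catalytic-aspartate mutants, calculate f = (mutant − mock)/(wild type − mock), and screen against a well-behaved mutant near zero.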